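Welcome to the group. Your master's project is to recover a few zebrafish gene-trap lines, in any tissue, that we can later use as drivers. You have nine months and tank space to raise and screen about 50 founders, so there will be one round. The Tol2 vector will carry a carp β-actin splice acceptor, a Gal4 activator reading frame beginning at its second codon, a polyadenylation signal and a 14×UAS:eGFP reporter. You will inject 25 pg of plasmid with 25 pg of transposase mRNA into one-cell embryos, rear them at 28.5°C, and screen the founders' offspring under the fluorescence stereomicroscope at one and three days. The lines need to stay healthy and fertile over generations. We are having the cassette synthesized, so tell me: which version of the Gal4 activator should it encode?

We should first work out how many traps we can expect, because that tells us whether we can afford a gentler activator. Suppose half of our 50 founders transmit, with four insertions each, giving 100 insertions. Assume a third land in introns. Half of those face the right way, and because our Gal4 has no start codon, only about a third of the remainder make an in-frame fusion. That leaves five or six, before asking whether the gene is expressed by day three or the fusion protein works. We need a few lines, so we have little to spare.

The tempting choice is an attenuated activator such as Gal4FF, since full-strength Gal4-VP16 can be toxic. But each trap gives us one copy driven by a native promoter, often a modest one, with a piece of host protein attached that may reduce activity. We then have to see the result under a stereomicroscope. The 14 UAS repeats amplify the signal, but we cannot assume they will make up for a weaker activator. If attenuation hid half our traps, we could easily finish with one or none. Success with a construct carrying its own start codon would not reassure us, as that design has more ways to be expressed. KalTA4 is a plausible compromise, but its sensitivity in these fusions is also uncertain.

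How bad would toxicity have to be to reverse the choice? It would have to remove more lines than attenuation hides. Toxicity depends on dose, and the missing promoter and start codon should keep expression from the injected plasmid low, protecting our founders. A trap in a highly expressed gene could still be unhealthy, but we can use any tissue and discard that line. An invisible trap gives us nothing to choose from, and we have no second round. Silencing of the repetitive UAS is another risk over generations, but attenuating Gal4 would not cure it, and the driver can survive its reporter fading.

We should order full-strength Gal4-VP16. I am fairly confident it gives us the best chance of a few usable lines, although the yield is only a rough estimate. We will raise every distinct trap and keep those that grow and breed normally as outcrossed heterozygotes.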